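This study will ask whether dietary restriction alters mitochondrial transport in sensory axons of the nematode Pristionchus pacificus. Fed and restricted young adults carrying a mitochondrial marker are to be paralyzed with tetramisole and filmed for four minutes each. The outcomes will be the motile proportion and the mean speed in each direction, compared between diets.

Rationale. Levamisole at 3 mM approximately doubles the motile proportion in posterior touch neurons of fourth-stage C. elegans, relative to membrane restraint without drug. Tetramisole may likewise alter transport in P. pacificus. Immobilization will therefore be checked before the diet comparison begins.

Preliminary check. Three stage-matched groups of about 15 animals will be imaged. Two will share an identical membrane mount, one with tetramisole and one without. The third will receive no drug and the lightest usable restraint. In each, we will confirm that jitter is below the movement threshold and that dim moving mitochondria are equally detectable.

Scoring. An analyst blind to group will use one axonal region and one threshold. Each animal will contribute its moving count divided by its total count, and separate anterograde and retrograde speeds. Drugged and undrugged recordings will never be pooled.

Decision. If tetramisole changes neither proportion nor speed, it will be retained, with dose and exposure time matched between diets. If it changes either, both diets will be imaged drug-free. If restraint also has an effect, we will minimize pressure and present neither value as physiological.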